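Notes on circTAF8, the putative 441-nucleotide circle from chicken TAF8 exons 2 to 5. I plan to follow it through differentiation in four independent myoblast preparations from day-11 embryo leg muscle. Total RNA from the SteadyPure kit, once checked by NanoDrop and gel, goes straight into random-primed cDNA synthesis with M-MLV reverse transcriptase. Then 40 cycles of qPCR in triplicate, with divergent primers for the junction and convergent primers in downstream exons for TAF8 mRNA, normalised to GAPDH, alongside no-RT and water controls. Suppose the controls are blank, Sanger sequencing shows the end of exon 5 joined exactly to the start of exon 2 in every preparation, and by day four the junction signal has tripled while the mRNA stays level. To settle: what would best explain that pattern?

The RNA goes into reverse transcription without RNase R treatment, so linear TAF8 transcripts are present, and M-MLV can switch templates to create an apparent head-to-tail junction. The no-RT and water controls would not reveal this. Could it produce the whole pattern?

Template switching is favoured by short repeated sequences and has no preference for splice sites. Here it would have to join the exon 5 donor precisely to the exon 2 acceptor in all four preparations. A coincidental repeat at those boundaries could allow that, but the product should then track the abundance of its linear template. With the same RNA input and reaction conditions, level mRNA should give a level artefact. An exact splice junction together with a threefold rise makes template switching a poor explanation.

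The best explanation is that exons 2 to 5 are back-spliced into circTAF8, and that the circle becomes about three times as abundant relative to TAF8 mRNA during differentiation. At near-perfect efficiency, that is a shift of about 1.6 cycles. The mRNA primers lie outside the circle, so they report the linear transcript separately, and any drift in GAPDH cancels from the ratio of the two signals.

The rise could come from more frequent back-splicing, or from accumulation of a long-lived circle once myoblasts stop dividing and no longer dilute it. Neither requires the mRNA to fall, since a circle usually takes only a small share of a gene's output. These steady-state measurements do not separate the two routes.

I will proceed as planned and report the junction-to-mRNA ratio over time, with the four preparations as the replicates. RNase R resistance would add direct evidence of circularity for a full characterisation, but the working conclusion is that circTAF8 accumulates as the myoblasts differentiate.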